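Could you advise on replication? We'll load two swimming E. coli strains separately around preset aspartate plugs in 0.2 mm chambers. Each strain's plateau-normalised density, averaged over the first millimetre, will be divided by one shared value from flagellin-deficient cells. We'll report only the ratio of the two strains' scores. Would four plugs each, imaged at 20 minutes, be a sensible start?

Your reference relies on passive delivery to a surface already in place. Loading probably leaves undisturbed liquid there, which only self-propelled cells cross quickly. Non-swimmers can therefore be missing beside a plug, inflating any score divided by their density.

To mislead you, though, that error must survive into the reported number. Both of your scores have the same denominator, so (A/N)/(B/N) is simply A/B. The empty band may well form, but it cannot change your ratio, which compares swimmers directly with swimmers.

Go ahead with four independent plugs per strain, all imaged at 20 minutes. Average opposite sides to get one value per plug, and estimate the ratio's uncertainty from the variation among the swimmers' plugs. The shared reference can stay as planned.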